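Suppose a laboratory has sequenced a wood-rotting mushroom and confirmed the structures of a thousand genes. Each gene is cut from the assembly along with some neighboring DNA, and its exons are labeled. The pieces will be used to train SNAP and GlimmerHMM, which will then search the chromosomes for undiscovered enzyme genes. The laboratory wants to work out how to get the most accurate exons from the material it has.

A gene finder calls an exon when a gene interpretation of the sequence outscores a noncoding one. Its picture of genes comes from the labeled features, while the flanks teach it about intergenic DNA.

With N genes and L bases per side, there are about 2NL flanking bases. Raising L from 250 to 1,000 quadruples that sample without adding a labeled exon. It may also change the sample's composition or take in unlabeled neighboring genes. Identical exons can therefore yield different predictions, although this explanation remains untested.

Programs build their models differently, so no single L can be assumed best. Long flanks can cost SNAP up to roughly ten exon points, comparable to a severalfold cut in N, while leaving GlimmerHMM about level.

It follows that L must be chosen by measurement. Hold the training genes fixed and train each program at 250, 500 and 1,000. Within the coding spans of separate tuning genes, count exactly matched exons C, reference exons R and predicted exons P. Choose each program's L by C/R and C/P, confirm the ranking by resampling, and evaluate once on a reserved chromosome.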